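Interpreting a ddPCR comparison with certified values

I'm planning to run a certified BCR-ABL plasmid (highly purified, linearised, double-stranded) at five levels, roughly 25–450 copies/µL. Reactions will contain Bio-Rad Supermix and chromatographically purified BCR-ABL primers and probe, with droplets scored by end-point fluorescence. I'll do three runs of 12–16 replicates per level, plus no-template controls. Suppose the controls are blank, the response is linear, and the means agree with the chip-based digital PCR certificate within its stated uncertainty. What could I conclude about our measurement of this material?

My first question is whether the two methods could agree while both being wrong. Both count amplifiable molecules, so if these primers and probe missed some plasmids, the result could depend on the assay. To matter, the missed fraction would have to approach the uncertainty of the comparison, probably several percent or more. A purified, cloned plasmid has essentially uniform binding sites, linearisation removes the poor amplification associated with supercoiling, and end-point scoring tolerates moderate differences in efficiency. Purified oligonucleotides help too. A substantial loss peculiar to this assay would read low against the certificate, and I see little reason to expect a large shared loss with such a clean template.

Then I consider what differs between droplets and chips, chiefly partition volume. Concentration scales inversely with the assumed droplet volume, so a 10% error there gives roughly a 10% bias that neither replication nor linearity would reveal. But the certificate rests on chip chamber volumes, so this error does not cancel, and the comparison actually tests it. A large volume error could hide only behind a similar error in the chips or an opposing bias. One candidate is strand separation before partitioning, which lets one molecule count twice, but that is unlikely for double-stranded material handled without heating. Small residual biases could still sit within the certificate's uncertainty.

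I would therefore conclude that your ddPCR procedure measures this plasmid linearly over roughly 25–450 copies/µL, with no detectable bias relative to the certified values and no contamination evident in the controls. The replicates and runs will give you repeatability and an estimate of between-run precision. I would state the droplet volume used and include the certificate's uncertainty in any accuracy claim. The conclusion covers this material, assay and range, while patient RNA measurements would also involve extraction and reverse transcription.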